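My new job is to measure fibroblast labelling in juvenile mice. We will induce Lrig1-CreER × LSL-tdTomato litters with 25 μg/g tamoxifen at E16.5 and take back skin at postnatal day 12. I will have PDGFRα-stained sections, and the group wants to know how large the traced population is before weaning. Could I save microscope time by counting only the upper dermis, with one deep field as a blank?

That shortcut assumes the deep field is empty. In adult back skin, efficient induction of this cross gives label in the dermal sheath, reticular fibroblasts and a few Sca1+ cells among the adipocytes. The pattern isn't established in pups, so I need to count those regions to find out. Calling one a blank could erase part of the population I am measuring.

My blank should be about three never-induced pups with the same genotype, age and hair cycle stage. Since tamoxifen goes to the mother, I need a separate, uninjected pregnancy.

I will image from the epidermis through the fat. For each pup and compartment, I will divide the tdTomato+ PDGFRα+ count by the total PDGFRα+ count, giving the sheath its own column so that it stays out of the reticular figure. Only the amount above the uninjected group counts as induced.

If upper dermal labelling is good in induced pups and neither group has reticular or fat layer label, I will call our day 12 trace restricted. If deep label appears, I will keep those pups and report it by compartment, with background subtracted.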